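An inhibitor's effect includes every process it disturbs, whatever its label says.

The transporter blocker S0859 illustrates this in neurons. Besides stopping bicarbonate transport, it can silence receptors for the inhibitory transmitter GABA, so altered firing need not reflect transport at all. Genetic deletion provides an independent test.

Capsaicin, used to disable sensory nerves on blood vessels, releases a peptide that also suppresses the vessel lining's own relaxing signal, nitric oxide. The loss of both can be mistaken for the loss of nerves alone.

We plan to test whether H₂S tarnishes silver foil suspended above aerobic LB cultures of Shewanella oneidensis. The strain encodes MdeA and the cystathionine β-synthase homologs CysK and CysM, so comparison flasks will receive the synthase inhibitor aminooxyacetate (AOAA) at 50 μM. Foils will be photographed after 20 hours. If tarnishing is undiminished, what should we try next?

Again a drug substitutes for removing one process, and any neighbour it touches enters the result. Here the neighbour works against the signal: CysK consumes sulfide, using the cofactor AOAA attacks. Persistent tarnish could wrongly clear H₂S of blame.

AOAA actually raises H₂S in these cultures, as cysK deletion does, probably by blocking consumption. Switch to suppressing the producer.

1. Replace AOAA with 7.5 mM propargylglycine, which targets MdeA.
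2. Include an mdeA deletion and its complemented strain.
3. Confirm lower sulfide by methylene blue, normalized to density, before interpreting the foils.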